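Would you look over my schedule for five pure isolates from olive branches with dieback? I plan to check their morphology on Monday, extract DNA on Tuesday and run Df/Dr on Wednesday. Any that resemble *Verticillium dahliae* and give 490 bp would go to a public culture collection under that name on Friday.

Allow time for sequencing. *Gibellulopsis nigrescens* can pass both of your checks, including the 490 bp band. Why it gives that band is unknown, and the problem may be confined to one laboratory's conditions, so a locally validated screen still has value.

On Wednesday, add known *G. nigrescens* DNA as a control. Whatever it shows, amplify your candidates with ITS1/ITS4 for Sanger sequencing. Align the reads against trusted references, trim to matching length and build a tree rooted on *G. nigrescens* NR_149327. Postpone the shipment until that tree supports each name.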